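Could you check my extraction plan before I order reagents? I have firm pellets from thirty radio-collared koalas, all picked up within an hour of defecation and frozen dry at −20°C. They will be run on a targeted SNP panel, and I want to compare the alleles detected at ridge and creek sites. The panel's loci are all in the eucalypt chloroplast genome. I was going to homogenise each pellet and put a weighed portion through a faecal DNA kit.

Freezing pellets dry is a concern when you need the animal's own genotype. Host cells lie on the surface, and shaving them from a frozen pellet can leave most loci uncalled, so for that purpose you would shake the fresh pellet in lysis buffer and freeze the wash. Your loci, however, belong to eucalypt chloroplasts. That DNA is in leaf fragments throughout the pellet, so your frozen samples are suitable and homogenising is the right approach.

Keep the pellets frozen until processing, and grind each one thoroughly with clean equipment. Weigh out the amount your kit specifies, then follow its bead-beating and inhibitor-removal steps. Include an extraction blank with every batch, along with leaf DNA from known local trees as a positive control.

Run duplicate portions from a few pellets to see whether the same alleles turn up. A koala may have fed on several trees, so treat each sample as a possible mixture of chloroplast types when comparing ridge and creek sites. You can go ahead and order the reagents.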